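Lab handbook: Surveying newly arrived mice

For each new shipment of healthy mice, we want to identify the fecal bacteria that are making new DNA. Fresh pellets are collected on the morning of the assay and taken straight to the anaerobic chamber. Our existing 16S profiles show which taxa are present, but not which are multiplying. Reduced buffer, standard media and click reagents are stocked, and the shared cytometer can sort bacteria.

The choice of medium in step 3 matters most. Keep everything anaerobic until fixation.

1. Suspend feces 1:10 in PBS containing 1 mg/mL L-cysteine, which keeps conditions reducing.
2. Spin for one minute at 700 × g to clear debris. Spin the liquid for three minutes at 6,000 × g to collect cells, and save the supernatant.
3. **Combine equal volumes of supernatant and autoclaved, reduced BHI with hemin.** Supernatant alone is tempting, but produces almost no labeled cells, probably because it cannot sustain replication. The mixture performs much like full broth while keeping some fecal components.
4. Wash the cells, resuspend them in reduced PBS and dilute them 1:10 into the mixture. Set up a tube without EdU to measure background, and a labeled pure-broth tube to test the medium.
5. Give 20 µM EdU for three hours at 37°C. Less time weakens the signal, and extra EdU helps little.
6. Fix with 40% ethanol, click all tubes with 5 µM far-red azide, and wash. Add SYBR Green to distinguish cells from debris.
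7. Calculate the positive share of DNA-stained cells and subtract the no-EdU share. If pure broth alone labels, the chemistry works and the medium needs attention. Our ratio has narrow support, so in that case test 0, 25, 50, 75 and 100% broth and adopt the lowest that performs like pure broth.
8. Estimate sorting time by dividing the cells required by the product of labeled fraction, event rate and recovery. Measure each shipment, because cohorts differ.
9. Sequence the input, incubated community, positives and sheath fluid. Assess enrichment against the incubated community, because handling changes composition and loses rare taxa.
10. Record the outcome as replication potential in this medium, since broth changes growth conditions. Some Bacteroides and Akkermansia strains grow without labeling, so test an isolate before interpreting a missing taxon.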